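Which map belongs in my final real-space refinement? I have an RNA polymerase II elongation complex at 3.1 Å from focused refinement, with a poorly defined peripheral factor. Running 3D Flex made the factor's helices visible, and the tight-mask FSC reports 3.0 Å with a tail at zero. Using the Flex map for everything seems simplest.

Plot the unmasked half-map FSC for both jobs before committing. Flex's halves rely on the same learned motion and can acquire matching solvent noise, which your tight mask cuts away. If the Flex curve alone levels off above zero or climbs again toward Nyquist, distrust detail from that point onward, despite the reported 3.0 Å. Fit only the peripheral factor into Flex, filtered to its local resolution and well short of the suspect range, without interpreting side chains. Then run the complete refinement against the focused map with reference restraints. With a clean unmasked curve and better density, using Flex throughout is reasonable.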